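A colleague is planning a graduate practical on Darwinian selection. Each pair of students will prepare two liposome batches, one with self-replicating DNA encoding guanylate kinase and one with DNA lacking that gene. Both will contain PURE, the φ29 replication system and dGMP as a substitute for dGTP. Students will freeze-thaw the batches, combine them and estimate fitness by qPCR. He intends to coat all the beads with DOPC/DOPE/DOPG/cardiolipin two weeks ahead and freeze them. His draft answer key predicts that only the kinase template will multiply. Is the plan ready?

In this system, a template's amplification depends partly on what neighboring liposomes produce. Kinase-free DNA does not replicate alone, yet it replicates substantially once separately prepared producers are added. The producers still come out ahead, but the class would see weaker selection than the answer key promises.

Students will ask why this happens when nucleotides are charged. Leakage of nucleotide across the bilayer is the probable cause, although liposomes might also exchange contents by fusing or briefly breaking open. The following revisions hold whichever route is responsible.

1. Replace the membrane with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. This is the most important change, because it approximately doubles the producers' advantage over one round in a 1:1 mixture. Diluting the DNA would be no substitute, as the genotypes already begin in different liposomes.
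2. Coat the beads freshly for each session. Cholesterol-containing beads stored for more than two days at −20 °C can compromise the reaction, so the advance preparation has to go.
3. Have students load and freeze-thaw each genotype separately, and only then mix equal amounts. Keep DNase in the outside solution so that unencapsulated DNA does not contribute.
4. Have each pair also incubate some kinase-free liposomes alone. This shows what that template does without help.
5. Sample at the start and end, and quantify each template with its own qPCR assay. Fold amplification is final copies divided by initial copies.
6. Ask for two comparisons. Active fold amplification divided by inactive fold amplification in the mixture gives the producers' advantage. Any extra inactive amplification in the mixture, relative to the unmixed tube, shows cross-feeding.

Cholesterol only partly ties the benefit back to the gene, so the key should predict that both templates multiply and that the kinase template multiplies more. With that correction and fresh cholesterol membranes, he should go ahead with the practical.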